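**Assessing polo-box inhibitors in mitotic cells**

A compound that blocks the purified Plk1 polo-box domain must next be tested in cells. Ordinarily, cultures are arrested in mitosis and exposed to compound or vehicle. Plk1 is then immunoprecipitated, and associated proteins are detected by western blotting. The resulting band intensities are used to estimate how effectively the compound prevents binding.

Each partner band arises from two events: a kinase phosphorylates a docking site, and Plk1 binds it. Disrupting either weakens the band. For Cdk1-primed proteins such as BubR1, indirect effects alone can remove roughly one third to over one half of the signal, even when nocodazole and okadaic acid are present. Weakened feedback from Plk1 to Cdk1 is the suspected cause.

The preferred readout is the slow-migrating, phosphorylated form of PBIP1/CENP-U, which Plk1 itself primes. Normalize its background-subtracted intensity to recovered bait, then divide treated by control to give F. Repeat with a compound-resistant bait whose resistance and phosphopeptide binding have been established in vitro. Direct blockade lowers F only for wild type.

The expression 1 − F(wild type)/F(resistant) estimates direct inhibition, but is untested and assumes equal, multiplicative indirect effects. Phosphorylated PBIP1 must also persist in the input; otherwise, reduce the dose or duration.

Laboratories have not all seen the same behavior, so confirm in each system that resistant bait retains PBIP1, and check whether it loses BubR1.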